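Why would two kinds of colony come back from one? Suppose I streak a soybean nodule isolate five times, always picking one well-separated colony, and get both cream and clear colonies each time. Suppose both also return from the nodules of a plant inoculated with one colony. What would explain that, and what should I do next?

Two distinct bacteria can travel together through both streaking and nodules, so don't conclude that one strain has two forms. Tight attachment and loose carry-over in slime are both possible reasons, and neither is proven.

Vortex one colony at full speed for five minutes in buffered sodium deoxycholate, at a concentration both types survive. That has separated such partners, although plain vortexing might suffice. Dilution-plate, allow at least a week, replate several colonies of each kind, and compare BOX-PCR fingerprints. If they breed true and clearly differ, identify them as separate organisms.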